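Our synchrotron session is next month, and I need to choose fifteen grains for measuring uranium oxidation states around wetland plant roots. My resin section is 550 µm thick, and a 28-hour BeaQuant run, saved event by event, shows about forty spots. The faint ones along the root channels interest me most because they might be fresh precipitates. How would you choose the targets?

Choosing straight from the image could waste beamtime on empty holes. In sections over about 100 µm thick, air pockets can create faint spots that neither spectra nor moving the sample will reliably expose. Plot every spot's counts in about 25 equal time bins, keeping the earliest. Uranium grains remain steady within counting noise, pockets tend to rise for hours and then plateau, and dust or electronic discharges tend to fade. Choose your fifteen from the steady spots, and treat flat traces with few counts as unproven.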